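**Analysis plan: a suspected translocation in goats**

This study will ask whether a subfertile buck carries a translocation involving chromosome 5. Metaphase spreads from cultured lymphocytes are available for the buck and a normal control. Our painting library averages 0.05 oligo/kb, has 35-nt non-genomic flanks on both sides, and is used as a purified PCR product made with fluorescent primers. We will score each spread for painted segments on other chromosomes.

Scored slides will receive four secondary oligos, labelled at both ends with the primer dye, representing both flanks and both reverse complements. These will be denatured and hybridized together with the probe. Both probe strands bind the chromosome, so two secondaries would leave half the flanks vacant, lowering the ceiling from five dyes per strand to three and risking missed segments. Pairing between secondaries should not erase this advantage. Because performance in goats needs validation, we will first compare zero, two and four secondaries on control spreads at equal exposure, judging the most oligo-poor region.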